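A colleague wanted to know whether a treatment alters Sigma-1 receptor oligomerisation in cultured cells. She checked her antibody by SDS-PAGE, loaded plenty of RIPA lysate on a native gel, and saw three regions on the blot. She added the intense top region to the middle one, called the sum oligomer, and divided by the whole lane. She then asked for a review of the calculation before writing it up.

Native gels preserve shapes and complexes that denaturation removes, so an otherwise clean antibody can produce strong top background at high loads. Her top region is probably such background, which would exaggerate oligomers and mute any treatment effect. She should recalculate using only the middle signal divided by middle plus bottom. That figure stays provisional until both regions vanish in knockout lysate and an antagonist drives signal from bottom to middle. Lighter loading should weaken the top region, but its persistence in the knockout is what would settle the matter.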